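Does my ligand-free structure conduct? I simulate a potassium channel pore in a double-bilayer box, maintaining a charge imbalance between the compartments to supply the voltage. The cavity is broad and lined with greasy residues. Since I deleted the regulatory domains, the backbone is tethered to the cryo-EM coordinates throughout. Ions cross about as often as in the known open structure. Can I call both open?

Not yet. However you generate the voltage, tethering the backbone can make a closed pore conduct. A wide hydrophobic cavity can shut by expelling water, which may require its inner helices to move slightly together. Free side chains are not enough.

Equilibrate both structures restrained for about 50 ns, then remove every protein position restraint. Run without charge imbalance for at least 200 ns, until cavity water and helix spacing plateau. Measure currents in unrestrained replicas. Call your relaxed pore non-conducting if both hydration and current fall well below the open control.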